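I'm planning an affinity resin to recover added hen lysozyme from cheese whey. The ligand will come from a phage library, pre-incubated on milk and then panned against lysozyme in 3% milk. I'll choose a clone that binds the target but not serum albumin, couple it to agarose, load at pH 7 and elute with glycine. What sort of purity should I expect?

Any forecast rests on your pre-incubation having removed binders to everything in a complex material, and nothing in the plan measures that. When the material carries a protein shaped like the target, clones that see both can persist. Possibly the shared surface is hidden in the mixture, or appears only after purification or immobilisation. The explanation is unsettled.

For you, that protein is α-lactalbumin, a structural relative of lysozyme and one of the main proteins in whey. Your albumin screen would pass a clone that binds it. If the clone also recognises it in whey, it could occupy much of the resin, lowering both purity and yield.

So I can't promise a clean eluate. Lysozyme binders from milk-depleted selections may prefer their target many times over, or bind α-lactalbumin just as well. Watch milk-only wells by phage ELISA each round, and take high background as a warning. Before coupling anything, titrate each clone against lysozyme and purified bovine α-lactalbumin, from 10 µM down to about 0.08 µM in twofold dilutions. Check the calcium state of your preparation, and include the calcium-bound form to represent whey. Choose the highest Kd(α-lactalbumin)/Kd(lysozyme). If all the ratios are low, try another blocker with counter-selection on the purified homologue, and titrate again.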